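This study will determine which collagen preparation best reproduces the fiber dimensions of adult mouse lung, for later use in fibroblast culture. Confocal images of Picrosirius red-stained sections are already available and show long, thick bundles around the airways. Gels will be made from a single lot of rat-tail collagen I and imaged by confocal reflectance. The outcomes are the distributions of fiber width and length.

The primary candidate will be collagen crowded with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Gelation at 4 °C will serve only as a comparator, because it is not expected to produce sufficiently large bundles.

Further arms will use 35 and 1000 kDa PEG at identical occupancy. We expect dimensions to decline as PEG size rises, possibly owing to viscosity, and to be smallest without crowding. Osmotically matched 400 Da PEG will provide the fine-fibered control.

Final concentrations in mg/mL will equal M/(2.52 × R³), using molar mass in g/mol and hydrodynamic radius in nm. A pilot will bracket the 8 kDa estimate of 200 mg/mL, since the radius is uncertain and the approach derives from one laboratory. Collagen at 2.25 mg/mL and pH 7.5 will be mixed 1:1 with double-strength PEG, incubated for one hour at 37 °C and washed twice in PBS.

Gels and lung will undergo identical ridge detection at equal field size, with truncated fibers flagged. We will select the closest match on both outcomes and report stiffness as a potential confounder of fibroblast behavior.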